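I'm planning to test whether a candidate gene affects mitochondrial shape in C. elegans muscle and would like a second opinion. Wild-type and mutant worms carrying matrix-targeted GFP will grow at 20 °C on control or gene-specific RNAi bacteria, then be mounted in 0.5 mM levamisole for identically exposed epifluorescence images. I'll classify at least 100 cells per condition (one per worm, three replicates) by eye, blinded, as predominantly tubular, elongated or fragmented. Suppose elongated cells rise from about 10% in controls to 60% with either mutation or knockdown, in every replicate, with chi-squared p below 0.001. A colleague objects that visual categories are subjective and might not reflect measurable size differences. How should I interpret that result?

Let's put 10% and 60% on the board and ask what subjectivity would have to do to produce that gap. Our boundary between tubular and elongated is certainly a judgment. But with the scorer blinded, the same boundary applies to every group. A generous scorer raises the elongated count in controls too, and an inconsistent one generally blurs real differences. To manufacture this result, we'd need to misclassify about half the cells in one direction, only in the affected groups, in every replicate. Something in the images has to differ.

Could that something be other than shape? Identical exposure doesn't guarantee identical brightness, and if losing the gene changes GFP expression or import, blur could make neighboring mitochondria look joined. Blinding wouldn't cancel that error. Still, a fifty-point shift would probably need a conspicuous brightness change or saturation, which we could see in the existing images, and nothing given suggests it.

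We should also ask whether preparation or background differs. Levamisole and time on the slide can affect mitochondria, but the dose is low and shared, and mounting stress usually causes fragmentation. A background mutation could mislead us in the mutant, and an off-target effect could mislead us with RNAi, but those are independent errors that are unlikely to give the same phenotype. Scoring one cell per worm also keeps a few unusual animals from driving the count.

We can therefore read this as strong evidence that reducing the gene's function shifts muscle mitochondria toward an elongated morphology. The colleague's objection limits only how we phrase it: we have about six times as many cells classified as elongated, without an estimate of the change in length or volume. Measuring lengths in a subset would supply a physical scale, but the conclusion doesn't depend on it. Whether the cause is less fission or more fusion is a separate experiment.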